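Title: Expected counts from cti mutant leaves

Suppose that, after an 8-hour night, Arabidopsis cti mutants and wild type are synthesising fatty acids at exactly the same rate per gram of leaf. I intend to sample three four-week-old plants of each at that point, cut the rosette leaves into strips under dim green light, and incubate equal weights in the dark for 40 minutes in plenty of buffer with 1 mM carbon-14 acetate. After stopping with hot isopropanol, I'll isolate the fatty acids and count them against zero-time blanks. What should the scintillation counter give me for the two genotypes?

Let's write the counts as the synthesis rate, times the time, times the specific activity of the acetyl-CoA feeding that synthesis. We have fixed rate, tissue weight and time, so a difference would have to come from how well the label reaches that pool.

Could one genotype contain more unlabelled acetate? Let's take a generous rough figure of 1 µmol per gram. With, say, 50 mg of strips in 2 mL, we have 50 nmol inside against 2,000 nmol supplied. Even doubling the leaf pool changes overall specific activity by only about 2–3%, and the real pool is probably smaller. Acetate enters cut strips readily, and the bath will not run out in 40 minutes.

We also have unlabelled acetyl-CoA arriving from pyruvate, so the counts will not give us absolute synthesis. Does that dilution cancel between genotypes? It should, because CTI proteins act on acetyl-CoA carboxylase, downstream of where the two supplies merge. With equal demand and the same acetate supply, we have no good reason to expect different shares.

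Finally, could the handling unmask a difference? Light would activate the carboxylase and change the conditions we are comparing, but dim green light and a dark incubation preserve the night-time state.

So we should get essentially the same blank-corrected counts from both genotypes, a mutant to wild-type ratio of about one. Both will be low compared with illuminated leaves, because fatty acid synthesis is slow in darkness, but they should stand above the zero-time blanks.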